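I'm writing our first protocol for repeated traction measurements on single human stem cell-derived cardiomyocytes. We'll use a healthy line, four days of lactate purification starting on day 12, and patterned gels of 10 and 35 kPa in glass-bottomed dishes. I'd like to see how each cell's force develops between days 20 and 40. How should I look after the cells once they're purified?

You're choosing conditions for a long haul, and the temptation will be to try a few briefly and keep whichever looks best. A short trial rewards fast responses and misses slow deterioration, so it can select the eventual loser.

With your cells it would probably select standard glucose medium, which tends to give more size and force at day 20. Those cells can afterwards weaken and die sooner than lactate-fed ones, especially at 35 kPa, leaving you with sparse late data and an exaggerated impression of the harm done by stiffness.

Start from the assumption that your purification medium is also your maintenance medium, with no spell in glucose. Make it from glucose-free RPMI 1640, glutamine, B27 containing insulin and 4 mM sodium DL-lactate. Replate in it around day 17 with 5 µM Y-27632 and 5% KnockOut Serum Replacement, withdraw those two after 24 hours, and feed every second day through day 40. The evidence is narrow and other labs' results vary, so verify it against glucose in your line. Run that comparison to day 40 on both gels, counting the cells that remain as well as measuring their forces.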